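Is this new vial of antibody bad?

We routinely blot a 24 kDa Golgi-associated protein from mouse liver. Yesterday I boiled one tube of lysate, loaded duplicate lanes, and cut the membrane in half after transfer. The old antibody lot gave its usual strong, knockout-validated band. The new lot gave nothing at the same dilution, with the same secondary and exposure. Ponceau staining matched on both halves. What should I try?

Most people would titrate the new lot and contact the supplier, and that is right here. Boiling can make even small membrane-associated proteins vanish from blots, so an unheated comparison normally comes before blaming an antibody. However, your old lot found a strong, specific band in the very same boiled sample, so detectable protein survived. Keep your preparation as it is. Check the new vial's stated concentration, try a few stronger dilutions beside the old lot, and request a replacement if it still fails.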